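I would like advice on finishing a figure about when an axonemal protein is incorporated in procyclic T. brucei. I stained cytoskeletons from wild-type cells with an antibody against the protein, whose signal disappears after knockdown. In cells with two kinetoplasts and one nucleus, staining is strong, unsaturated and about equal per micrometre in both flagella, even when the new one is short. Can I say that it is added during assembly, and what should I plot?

Yes, your data support that reading. Equal brightness is doubtful when it comes from a C-terminal fusion alone, since replacing the 3′ untranslated region or attaching a tag may let a late protein enter early. You detected the native protein in wild-type cells, so that concern does not apply and the ordinary analysis will do.

Trace both flagella in each dividing cell, taking the posterior one as new. Subtract local background from each integrated intensity and divide by the traced length, avoiding stretches where the flagella overlap. Then divide the new flagellum's value by the old one's.

Plot one point per cell against the full length of the new flagellum, and draw a reference line at one. Points that cluster around that line from short to long flagella show that the protein keeps pace with growth. Place a representative cell and your knockdown control beside the graph.

You can then write: "The native protein stained old and new flagella equally per unit length, supporting incorporation during axoneme assembly."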